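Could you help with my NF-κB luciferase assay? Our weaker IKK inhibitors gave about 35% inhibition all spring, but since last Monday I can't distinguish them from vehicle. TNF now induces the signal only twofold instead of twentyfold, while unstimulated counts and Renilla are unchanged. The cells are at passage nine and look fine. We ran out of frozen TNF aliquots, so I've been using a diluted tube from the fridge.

The fridge TNF has almost certainly lost activity. Dilute TNF sticks to plastic and deteriorates at 4 °C, and a twofold window is too small to resolve 35% inhibition. Unchanged basal counts and Renilla suggest the cells and detection are fine.

- Reconstitute a new vial as directed, typically at 100 µg/mL. Freeze single-use aliquots at −80 °C, at 10 µg/mL or more with 0.1% BSA, and dilute on the day.
- Compare old and new TNF from 0.01 to 100 ng/mL. Use the new stock near its EC80, since saturation can mask weak inhibitors.
- If fresh TNF also fails, check for a medium or serum change and thaw new cells.

Once induction recovers, repeat everything run with the fridge tube, as those negatives aren't reliable.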